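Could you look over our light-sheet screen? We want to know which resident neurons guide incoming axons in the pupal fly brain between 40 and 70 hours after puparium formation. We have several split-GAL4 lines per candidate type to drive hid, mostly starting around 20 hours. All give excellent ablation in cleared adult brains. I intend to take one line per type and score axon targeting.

A quick screen could dismiss real guidance cells because they were still there when the axons arrived. Hid can need days to remove neurons, leaving roughly half their membrane signal at your 70-hour endpoint. That expectation is loosely supported, so calibrate first.

Add membrane GFP and a neuropil counterstain, and image at 40, 55 and 70 hours. Average the per-brain GFP-to-counterstain ratios from equivalent regions, then compute loss as 1 − ablated/control at each age. Include lines starting near puparium formation. Lines that look interchangeable in adults may separate widely, so rank those preserving tissue structure by loss during targeting.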